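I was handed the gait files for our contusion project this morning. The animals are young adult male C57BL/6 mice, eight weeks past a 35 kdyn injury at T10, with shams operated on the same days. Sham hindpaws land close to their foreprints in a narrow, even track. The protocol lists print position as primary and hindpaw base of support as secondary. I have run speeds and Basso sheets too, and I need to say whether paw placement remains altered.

Before running anything, I want to know whether these outcomes have room to change. They can fail when the uninjured animal already walks as though it were hurt. A/J mice are the case I remember: they have abnormal print positions and regularity around 50% without injury, so a mild contusion can go unnoticed. With them I would lead with girdle support, followed by four-paw support.

My mice are C57BL/6, and the shams place their paws neatly. That problem is absent, and both listed measures suit this strain. I will follow the protocol as written.

First, I will confirm from the Basso sheets that each mouse has plantar stepping, since I cannot measure placement from a dragged paw. I will record any exclusions by group.

Second, I will hide the group labels, check the automatic paw assignments, and discard crossings with stops or turns. I need at least three uninterrupted crossings per animal.

Third, I will extract print position, the distance between a hindprint and the preceding foreprint on the same side. Hindpaw base of support is the average width between the left and right hindprints. I will average across crossings so that each mouse counts once.

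Fourth, I will plot the individual values and compare injured mice with shams using two-sided Welch tests, provided the distributions look reasonable. I will report differences with confidence intervals.

Fifth, I will refit with speed as a covariate to see whether pace accounts for any difference.

Last, I will set the findings beside the Basso scores. Greater print distance or a wider stance would support a lasting placement deficit. If neither appears, I will use the intervals to say how large a change could have been missed, and report any open-field deficit in its own right.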